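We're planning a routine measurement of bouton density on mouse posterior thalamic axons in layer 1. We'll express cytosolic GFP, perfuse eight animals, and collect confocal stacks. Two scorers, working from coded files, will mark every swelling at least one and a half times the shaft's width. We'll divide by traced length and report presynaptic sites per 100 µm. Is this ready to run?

Most reviewers would ask about the scorers' expectations, but your coded files take care of that.

My concern is that a geometric rule is being used to establish identity. Any process that produces the right geometry will pass, so the count collects things you never meant to include. Plant virologists meet this when two separate shells lying together pass for a properly fused geminivirus particle, making faulty assembly look normal.

Your GFP shows axonal volume. A mitochondrion or a hollow thickening can satisfy the width rule and raise your figure, with both scorers in full agreement. Axons add a second problem, because synapses can sit between swellings. In your pathway, limited evidence puts that at around a quarter across layers, while most layer 1 swellings defined by electron microscopy are synaptic. You might therefore end up too low overall.

Before calling these presynaptic sites, check both errors. Results vary between labs, whether from pathway or method is unknown, and a borrowed factor could mislead you. Label blood vessels, include them in your stacks, and use their branch points to register an electron microscopy volume of the same tissue, at least 40–50 µm each way. In the matched axons, inspect swellings and shafts. Multiply your raw density by the fraction of marked swellings that are synaptic, then divide by the fraction of presynaptic sites your scorers caught.

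If that's out of reach, run the plan but report varicosity density, with a sensitivity range that states your assumptions for both fractions.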